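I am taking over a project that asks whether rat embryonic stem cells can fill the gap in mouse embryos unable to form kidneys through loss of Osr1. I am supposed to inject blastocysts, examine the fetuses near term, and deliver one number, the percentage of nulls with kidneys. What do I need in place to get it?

Rescue occurs only in embryos whose tails exceed roughly 30–40% rat cells, and high contributors do not last beyond E14.5. Heart defects seem responsible. Near term, then, my percentage could be zero even though kidneys had formed. Pooling all nulls would also bury successes among embryos with too few donor cells. I need each embryo's viability, genotype and tail flow cytometry, so that I can show kidney number against chimerism and judge failure only above that range. I will harvest at E13.5 and follow any kidneys in culture for five to seven days.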